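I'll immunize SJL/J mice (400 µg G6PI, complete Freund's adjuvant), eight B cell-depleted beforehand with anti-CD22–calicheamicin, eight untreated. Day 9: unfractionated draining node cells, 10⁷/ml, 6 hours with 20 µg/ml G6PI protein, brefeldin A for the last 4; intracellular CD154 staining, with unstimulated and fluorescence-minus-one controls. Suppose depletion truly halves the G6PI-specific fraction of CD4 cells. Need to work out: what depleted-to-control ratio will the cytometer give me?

Your readout depends on presentation in the well as well as priming in the mouse, so I would first ask whether removing B cells weakens restimulation. Whole G6PI needs processing, mostly in the two hours before brefeldin A, and G6PI-specific B cells capture it efficiently. To turn 0.5 into 0.25, though, their loss would have to hide half the responsive T cells. Most B cells are nonspecific and take up soluble protein poorly, whereas adjuvant-draining nodes contain plenty of activated dendritic cells and macrophages, which anti-CD22 should largely spare. At a fixed 10⁷ cells/ml, depletion actually enriches these cells, and antigen and cell contact are ample. I would expect only a modest loss.

B cell CD40 can also drive CD154 off the T cell surface, which could favour detection in depleted cultures, but intracellular staining with brefeldin A largely avoids that.

Expect a depleted-to-control ratio of about 0.5, perhaps slightly lower, provided you express CD154-positive cells as a fraction of CD4 cells and subtract each mouse's unstimulated value. Using total node cells as the denominator would distort it. If you want to confirm equal presentation, add the same labelled, T-depleted naive splenocytes to aliquots from both groups and check that the ratio holds.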